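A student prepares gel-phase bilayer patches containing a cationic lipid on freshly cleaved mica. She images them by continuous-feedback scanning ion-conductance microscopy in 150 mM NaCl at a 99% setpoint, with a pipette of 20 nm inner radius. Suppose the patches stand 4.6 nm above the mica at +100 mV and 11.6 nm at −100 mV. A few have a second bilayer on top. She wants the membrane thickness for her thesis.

**Question 1. Is the mean, 8.1 nm, a sound answer?**

No. Each reading is the thickness plus the standoff over lipid minus the standoff over mica. Standoff peaks close to neutrality and declines towards both positive and negative charge, and that peak survives averaging. Strongly charged mica therefore appears too low, which inflates the patch height.

**Question 2. What do the two readings tell her?**

Their difference measures charge contrast. Under her conditions, σ_lipid − σ_mica ≈ 5.8 × [h(−100) − h(+100)], with heights in nm and charge in mC/m². Her 7.0 nm difference puts the lipid about 41 mC/m² more positive than the mica.

**Question 3. How should she obtain the thickness?**

She should measure from the top of the first bilayer to the top of the second, where equal charges make the standoffs cancel. That step should disappear when she subtracts the aligned images. Height above the mica itself requires atomic force microscopy at about 100 pN or a modelled standoff correction. Positive bias alone may come close on mica, but she cannot assume so without checking.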